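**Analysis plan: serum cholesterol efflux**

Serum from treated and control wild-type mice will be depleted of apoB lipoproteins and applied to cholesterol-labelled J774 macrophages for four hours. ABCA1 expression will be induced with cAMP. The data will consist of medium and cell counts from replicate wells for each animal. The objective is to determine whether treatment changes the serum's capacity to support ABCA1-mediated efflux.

Label reaches the medium through several routes at once, and mature HDL collects it mostly without ABCA1. For mouse serum, we therefore assume that ABCA1 will account for about 1 percentage point (range 0-2) within a stimulated total of 10-12%. Assuming the share typical of human serum could overestimate the signal severalfold and leave the study underpowered.

Each serum will be tested with and without cAMP, in at least three wells apiece. Efflux will be computed as 100 × medium counts / (medium + cell counts), less that condition's serum-free blank. The primary outcome will be each animal's stimulated mean minus its unstimulated mean, with negative values included. Groups will be compared at the animal level. Both totals will be reported, but similar totals will not be taken to imply similar ABCA1 components.

Because our planning value derives from a single laboratory, a pilot will check it and supply the variance for choosing sample sizes, allowing for effects below one point. Induction will be verified by a severalfold cAMP response with lipid-free apoA-I.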